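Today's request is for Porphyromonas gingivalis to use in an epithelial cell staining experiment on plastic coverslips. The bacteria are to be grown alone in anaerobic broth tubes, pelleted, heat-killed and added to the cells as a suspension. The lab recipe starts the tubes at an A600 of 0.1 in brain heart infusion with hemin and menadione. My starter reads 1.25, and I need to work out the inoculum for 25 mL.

Starting at 0.1 can work against this species when it must form its own biofilm on bare plastic over several days. For that job I would drop to 0.01. Here I am harvesting bacteria from broth, and the coverslips only support the epithelial cells. Bacterial attachment to plastic has no bearing on my yield, while a generous inoculum helps limit lag. I will follow the recipe, adding 0.1 × 25 ÷ 1.25 = 2 mL of starter to 23 mL of pre-reduced medium, and harvest as usual.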